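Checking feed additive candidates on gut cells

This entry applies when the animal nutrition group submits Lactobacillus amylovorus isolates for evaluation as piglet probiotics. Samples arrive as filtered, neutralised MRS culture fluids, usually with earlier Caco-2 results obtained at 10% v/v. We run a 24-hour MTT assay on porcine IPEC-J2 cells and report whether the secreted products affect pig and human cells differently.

A quick run at 10% could condemn a useful isolate for damage done by its broth. MRS alone can halve the signal at about 3% in BEAS-2B, yet takes around ten times that in H69. Those sparse figures cannot set limits for gut cells.

1. Titrate uninoculated, pH-matched MRS on both lines under the final assay conditions, because tolerance does not transfer. Use doubling dilutions from 4% to 0.0625%, since the limit may be below 1%. Go higher if the cells remain healthy.
2. Dilute the samples in the same way, so that every dose has a broth partner.
3. Compute 100 × (treated − blank)/(untreated − blank) for both series. Using untreated wells as the baseline keeps broth damage visible.
4. Accept only doses at which broth leaves both lines about 90% viable or better. This step matters most, because even an exactly matched control gives unreliable ratios once broth dominates.
5. At accepted doses, divide sample viability by broth viability to estimate the bacterial contribution. Rerun Caco-2 at those doses if necessary, so that both lines receive equal exposure.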